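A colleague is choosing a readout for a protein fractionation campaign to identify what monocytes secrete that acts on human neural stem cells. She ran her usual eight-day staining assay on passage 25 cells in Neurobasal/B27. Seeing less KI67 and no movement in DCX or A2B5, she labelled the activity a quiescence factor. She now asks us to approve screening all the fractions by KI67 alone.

Approval should wait, because the quiescence label may be wrong. Neurobasal/B27 can obscure differentiation while division still slows, and extended passaging can eliminate the glial response. She should first retest the unfractionated material on cells below passage 10 in KnockOut DMEM/F-12 with 2% B27, beside Neurobasal/B27, with cell-free controls and a known inducer in each. Evidence for masking comes from one line, so this also checks whether it affects hers. If DCX or A2B5 rises, she should screen fractions under the responsive conditions and track those markers as well as KI67.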